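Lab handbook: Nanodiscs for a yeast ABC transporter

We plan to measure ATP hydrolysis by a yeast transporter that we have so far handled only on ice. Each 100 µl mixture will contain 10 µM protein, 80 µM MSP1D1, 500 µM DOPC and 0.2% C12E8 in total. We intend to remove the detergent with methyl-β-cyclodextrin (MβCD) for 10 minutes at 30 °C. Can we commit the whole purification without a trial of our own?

No. Warmth gives better empty discs, but you need to know whether this transporter keeps its activity.

1. Prepare three 100 µl aliquots and reserve some starting protein as the activity reference.
2. Hold the aliquots for 5 minutes at 4, 20 and 30 °C, respectively. The warm one matters because empty DOPC discs are fewer and less uniform when assembled cool, although the lipid stays fluid.
3. Add 3.7 µl of 100 mM MβCD to each and mix immediately. This matches the 3.7 mM detergent mole for mole.
4. Incubate for 10 minutes, which is about when DOPC disc yield levels off at 30 °C.
5. Spin at 100,000 × g for 20 minutes and run detergent-free size exclusion, both at 4 °C. Compare peak height, width and position at 280 nm to judge yield and uniformity.
6. Resolubilise the discs and compare their activity with the reference, since a good peak does not demonstrate a working enzyme.

If all three are poor, recheck detergent, scaffold and lipid amounts. If cooler assembly matches, or warmth costs activity, take the coolest adequate temperature. Otherwise, commit the batch at 30 °C.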